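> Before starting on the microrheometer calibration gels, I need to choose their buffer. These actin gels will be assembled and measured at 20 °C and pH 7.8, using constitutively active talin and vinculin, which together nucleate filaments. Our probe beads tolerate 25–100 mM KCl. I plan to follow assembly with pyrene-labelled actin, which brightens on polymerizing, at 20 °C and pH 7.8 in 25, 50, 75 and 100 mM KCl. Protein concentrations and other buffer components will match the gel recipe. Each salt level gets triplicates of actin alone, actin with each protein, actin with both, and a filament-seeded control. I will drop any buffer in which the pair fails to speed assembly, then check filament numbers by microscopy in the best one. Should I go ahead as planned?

I will be choosing from how quickly pyrene fluorescence rises. Between nucleation and that rise, filaments have to elongate and the label has to brighten, so either step could make a buffer look better or worse than it is.

Salt changes spontaneous actin assembly, and a fast curve alone could mislead me. But each KCl level has its own actin-only reference, and the single-protein samples show whether acceleration needs the pair. Salt could also alter elongation, leaving good nuclei growing slowly. The seeded control shows whether each buffer supports growth, so that is covered too.

Could talin or vinculin change pyrene brightness by binding, or scatter light by bundling filaments? Possibly, though that should mostly alter the amplitude, which I can distinguish from timing in a full curve. And if faster brightening did not mean more filaments, the microscopy would expose that before I relied on the buffer.

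The opposite error would be dropping a buffer in which the pair does nucleate. I know that vinculin can restrict barbed-end growth, so extra filaments might produce little net acceleration. Higher salt might also weaken the proteins' binding to actin and truly suppress nucleation. Telling those apart would matter for a claim about mechanism, but I only need one buffer that works. Losing a usable candidate costs little, and the series already reaches down to 25 mM, where electrostatic binding should be favoured.

That leaves whether the result will carry over to the gels. A screen at another temperature, pH or protein concentration might select the wrong salt. Mine runs at 20 °C and pH 7.8 with the actual recipe, and every candidate is within the beads' tolerance. If the pair fails to speed assembly under those conditions, that failure is relevant to the gels I intend to make.

I cannot predict the winning concentration, but I am quite sure this comparison can identify a suitable one if it lies in the range. I will go ahead as planned.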